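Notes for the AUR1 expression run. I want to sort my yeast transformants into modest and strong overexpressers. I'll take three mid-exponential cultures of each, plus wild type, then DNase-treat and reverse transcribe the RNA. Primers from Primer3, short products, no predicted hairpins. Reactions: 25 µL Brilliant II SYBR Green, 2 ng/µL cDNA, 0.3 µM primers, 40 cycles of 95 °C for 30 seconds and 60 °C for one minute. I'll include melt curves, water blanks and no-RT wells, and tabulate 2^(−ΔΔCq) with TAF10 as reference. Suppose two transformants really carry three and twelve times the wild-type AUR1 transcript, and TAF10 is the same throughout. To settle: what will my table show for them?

Your table rests on how many cycles earlier the AUR1 fluorescence crosses threshold in each transformant. With perfect doubling, threefold and twelvefold more template arrive about 1.6 and 3.6 cycles ahead of wild type. A transformant with no overexpression would show no shift after normalisation and would read near 1.

The assumption worth sizing is that the product doubles each cycle, since you haven't measured efficiency. Any error compounds only over the few cycles separating the samples, because the cycles they share cancel. At 90% AUR1 efficiency, your values would read about 3.3 and 14.6. Even at a poor 80%, they would read about 3.7 and 19, keeping the same order and a clear separation. Short products and a full minute of annealing and extension make roughly 90–100% the likelier range. TAF10's efficiency matters little, because equal input and constant expression give it nearly the same Cq in every strain.

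SYBR Green also responds to any double-stranded product, so primer dimers or amplified genomic DNA could add signal, the latter especially in transformants with extra AUR1 copies. To blur these classes, that background would have to rival the real cDNA signal. This is unlikely after DNase treatment, and your melt curves, water blanks and no-RT wells would expose it.

Your table should show about 3 and about 12, with wild type at 1, corresponding to ΔΔCq values near −1.6 and −3.6. Slightly imperfect efficiency might lift them to around 3.3 and 14–15. The two transformants will sit about two cycles apart and sort correctly as modest and strong overexpressers, so the plan works as it stands. You would need a dilution curve only if you later wanted precise fold changes.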